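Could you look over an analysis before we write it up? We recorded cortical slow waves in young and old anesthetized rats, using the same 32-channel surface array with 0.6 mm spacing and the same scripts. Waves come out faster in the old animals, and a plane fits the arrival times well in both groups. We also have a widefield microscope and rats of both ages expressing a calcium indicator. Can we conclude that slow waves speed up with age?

Image both ages at high resolution, then coarsen those recordings step by step and see whether the speed ranking holds. Your array averages arrival-time gradients over 0.6 mm. Where a wavefront bends within that distance, the gradients partly cancel, and speed, their inverse magnitude, is inflated. If old rats have more intricate waves, they could appear faster while being locally slower, despite identical equipment. Good plane fits cannot exclude this, because the same averaging straightens the fronts.

1. Image at roughly 0.05 mm per pixel, matching the anesthetic and dose of your array sessions. Select quasi-stationary segments.
2. Filter each pixel at 0.1–5 Hz and mark upward transitions where the Hilbert phase crosses −π/2. For the array, threshold log multi-unit activity using its amplitude distribution. Cluster transitions in space and time into waves.
3. From each wave's arrival times T, calculate local speed as v = 1/√((∂T/∂x)² + (∂T/∂y)²). Calculate planarity as P = ‖Σu‖/Σ‖u‖, where u are the optical-flow vectors of the phase at the transitions.
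4. Downsample the movies in stages to 0.6 mm, rerunning detection and clustering each time.
5. Plot speed, planarity, wave count, and interwave interval against spacing for each age. Compare imaging with the array at 0.6 mm.
6. Repeat using local minima as transitions, since detector choice can also affect groups unequally.

If the old rats stay faster toward fine spacing with both detectors, your conclusion is supported. If the curves cross, report a scale-dependent ranking. Evidence for such reversals is thin and comes from anesthetized mice, so let your own curves decide. Calcium is also slow and indirect, so it is not ground truth.

Until then, write "apparent speed at 0.6 mm spacing" and name unresolved wave complexity as an alternative explanation.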